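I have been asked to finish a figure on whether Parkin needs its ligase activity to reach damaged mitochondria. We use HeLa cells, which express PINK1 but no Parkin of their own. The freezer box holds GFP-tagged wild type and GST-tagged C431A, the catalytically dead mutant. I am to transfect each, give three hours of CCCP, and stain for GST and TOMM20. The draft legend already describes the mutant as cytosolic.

That legend is probably wrong, because GST dimerizes. GFP- or HA-tagged C431A recruits poorly because it cannot deposit ubiquitin for PINK1 to phosphorylate. With GST, each molecule that binds scarce phospho-ubiquitin probably brings a partner along, so I expect visible mitochondrial accumulation without catalysis. I will compare wild type and mutant with both GST and HA, and judge the need for catalysis from the HA pair. Adding A320R, which disrupts phospho-ubiquitin binding, should abolish the GST rescue. The evidence comes from overexpression in one line, so I need these controls.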